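An enzymologist would naturally assume that giving an iron-dependent enzyme extra iron can only help. Yet when the product contains a fragile oxygen–oxygen bond, the supplement can replace it with an isomer of equal mass, probably by cleaving that bond. The enzyme then gets credit for the wrong product. The general difficulty is that a routine, helpful step has a second action, which is complete before anyone looks.

Consider a case from materials chemistry.

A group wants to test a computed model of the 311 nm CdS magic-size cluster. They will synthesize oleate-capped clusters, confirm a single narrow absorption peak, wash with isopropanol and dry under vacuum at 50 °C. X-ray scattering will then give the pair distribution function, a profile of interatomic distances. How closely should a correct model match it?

The identity check comes before two treatments that are presumed harmless. If either transforms the material, the measurement faithfully describes the wrong thing. The cluster corresponds to the fragile product, and the workup to the added iron, with no shared chemistry implied. Dots formed along the way would add long-distance correlations, and a correct model could be rejected as too small.

Oleate-capped clusters can indeed partly become ordinary quantum dots during purification. The cause is unknown, and laboratories' results are mixed. Whereas the enzymologist can omit the iron, this group needs its washes, so it should synthesize with phenylacetate from the outset. It should also dry without heating and control temperature through storage and measurement, because 50 °C can switch powder to the 322 nm isomer. Finally, it should compare absorption before washing and after scattering, and suspect dots if sharp correlations persist beyond 10–20 Å.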